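A film clip before each block of choices is meant to keep a volunteer's mood influencing their decisions all session. From my reading, the clips can go on shifting reported mood while their influence on choices dwindles. Nobody knows why, but the trials that matter belong in the first block.

I've also been reading about fly seizure thresholds, found by delivering shocks of increasing voltage. The early, weak shocks can apparently suppress later seizures, possibly by depleting synaptic vesicles, so susceptible flies pass as resistant. In both cases, a subject with a history of treatment responds less than a fresh one, though the mechanisms needn't be related.

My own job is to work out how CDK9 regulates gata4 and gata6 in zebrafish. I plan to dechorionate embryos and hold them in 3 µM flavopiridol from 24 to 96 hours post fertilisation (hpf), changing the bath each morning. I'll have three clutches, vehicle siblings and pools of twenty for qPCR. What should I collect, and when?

Each bath change is another clip, and a 96 hpf larva is a fly at the top of the voltage series. I'd know that I had delivered the treatment, but could easily overestimate what it was still doing.

The zebrafish evidence, though limited, goes beyond what those comparisons predict. Phosphorylation of CDK9's target, polymerase II Ser2, can fall and then recover by 96 hpf despite daily replacement. Cdk9 protein rises, possibly through feedback, and gata4 swings from below control to above it. From the last day alone, I'd call CDK9 a repressor. Even a final blot wouldn't protect me, since in human cancer cells given other CDK inhibitors a transcript can rebound while phosphorylation stays low.

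So I'll take RNA and protein a few hours after dosing, and at 48, 72 and 96 hpf. I'll divide normalised phospho-Ser2 by its same-age vehicle value, and read each gene's direction from the earliest sample with a ratio clearly under one.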